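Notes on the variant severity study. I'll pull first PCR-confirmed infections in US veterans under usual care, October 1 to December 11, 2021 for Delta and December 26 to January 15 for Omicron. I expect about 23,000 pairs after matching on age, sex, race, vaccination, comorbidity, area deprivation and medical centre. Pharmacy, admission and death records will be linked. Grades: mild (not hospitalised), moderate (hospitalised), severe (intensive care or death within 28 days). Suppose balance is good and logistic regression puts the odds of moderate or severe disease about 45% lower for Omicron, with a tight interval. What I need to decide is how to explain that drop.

A mistaken explanation could survive good balance if the cause lay outside the matched variables. Treatment is one candidate, since it follows diagnosis and changed between the periods. Paxlovid was authorised on December 22, 2021, so only the Omicron group could receive it. Even at nearly 90% efficacy, however, it would have to reach roughly half of the patients otherwise destined for admission to explain the drop. Supply in those first weeks was very scarce, and plausible coverage is a few percent at most. Monoclonal antibodies probably work in the opposite direction: the commonly used products were effective against Delta but largely failed against Omicron, and sotrovimab was in short supply. Treatment is therefore unlikely to create the difference and may mask some of it. Excluding treated patients through the pharmacy linkage should barely change the estimate.

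Unrecorded immunity is harder to see. A first confirmed infection need not be a first infection, and Omicron reinfects more readily. As a rough illustration, if previously infected people made up 5% of Delta cases and 20% of Omicron cases, and had 60% lower admission risk, overall risk would fall by about 9%. That is a real contribution but well short of the observed drop. Boosters could add to it if vaccination were matched only as yes or no, so the matching should distinguish dose number and recency.

The best explanation is that Omicron infection was less likely than Delta to cause illness requiring admission, probably in substantial part because the variant itself is less virulent. The report should give about 45% lower odds of moderate or severe disease among comparable diagnosed veterans, and state that antiviral or antibody use is unlikely to account for it. Residual immunity may explain a portion, so the figure should not be presented as an exact measure of intrinsic virulence.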